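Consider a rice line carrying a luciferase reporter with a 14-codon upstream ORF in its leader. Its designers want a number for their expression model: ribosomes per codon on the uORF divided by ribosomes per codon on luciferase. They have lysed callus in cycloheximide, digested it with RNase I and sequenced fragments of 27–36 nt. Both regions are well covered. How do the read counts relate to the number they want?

Begin with what one ribosome protects. With its A-site filled, it covers about 28–36 nt. With the site vacant, a state inferred from footprint geometry, it leaves about 21–25 nt. Both occur in cycloheximide, but this gel slice retains only the first.

Let U and M be the total monosome footprint densities on the uORF and main ORF, and let fU and fM be the fractions that are long. The sequenced densities are proportional to U × fU and M × fM. Therefore:

observed ratio = (U ÷ M) × (fU ÷ fM)

**U ÷ M = observed ratio × (fM ÷ fU)**

The loss cancels only if the fractions match. Short footprints can be enriched near start codons, and perhaps at stops and in leaders. That describes all of a 14-codon uORF but little of luciferase, so fU is probably the smaller. Hypothetical values of fM = 0.9 and fU = 0.8 raise the ratio by an eighth, while 0.6 and 0.3 double it.

Neither fraction can be borrowed. The short class is usually minor but can approach half, labs obtain conflicting results, and the stop and leader patterns depend on one lab. The uORF bias itself has not been tested directly. Measure the fractions in this callus:

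1. Choose an RNase I dose that leaves monosome and disome peaks on a gradient, then recover 20–38 nt from monosomes.
2. Map both ends of each read length at stop codons. The two classes should align at their 5′ ends and differ by about 8–12 nt at their 3′ ends.
3. Check short reads for periodicity, then normalize each class separately to inspect starts, early codons and stops.
4. From raw counts, obtain short, long and combined densities per codon. In each region, f = long ÷ combined. The combined ratio gives U ÷ M directly.

This derivation omits paired ribosomes, so sequence 50–75 nt disome fragments separately. At the uORF stop, 5′ ends about 30 nt upstream of the monosome's indicate collision, while 33 and 36 nt indicate gaps of one and two codons.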